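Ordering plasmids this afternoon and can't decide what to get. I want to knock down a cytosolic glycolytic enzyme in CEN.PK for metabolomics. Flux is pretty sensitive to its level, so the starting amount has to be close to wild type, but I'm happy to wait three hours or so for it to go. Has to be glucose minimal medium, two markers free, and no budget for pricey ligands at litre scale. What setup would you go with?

I'd order AID2, meaning an integrating OsTIR1(F74G) plasmid with a constitutive promoter such as ADH1, and a C-terminal mini-AID tagging cassette with a small epitope. Use one marker for each and keep the enzyme's native promoter. This receptor causes very little degradation without ligand, which protects your starting level.

The ligand, 5-Ph-IAA, looks expensive per milligram, but 1 µM is only about 0.25 mg per litre, so 10 mg treats 40 litres. That dose should also disturb metabolism much less than the 0.5 to 1 mM auxin used with ordinary TIR1.

Glycolytic enzymes are abundant and can clear slowly, so try 1 and 5 µM in small cultures and blot over three hours. Add a TEF1 promoter version of the receptor to today's order in case you need more capacity. Before scaling up, compare uninduced growth and enzyme activity with wild type, since the tag itself can alter flux. If it does, move it to the N terminus. Check for isoenzymes that could cover for the loss, too.

If 5-Ph-IAA is still beyond budget, use a Skp1-TIR1 fusion on a medium-strength promoter with 1 mM NAA, which is cheap. In budding yeast the fusion tends to preserve the starting level better than ordinary TIR1 but deplete more slowly, taking around three hours for a cytosolic protein. Your enzyme may differ, so run the same baseline checks and time course. If it's too slow, use estradiol-inducible ordinary TIR1 with NAA. Inducing the receptor about an hour beforehand limits basal degradation, though you have two additions to control for.

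For the metabolomics, include a ligand-treated, TIR1-only control, and keep the final strains prototrophic so you needn't add supplements.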